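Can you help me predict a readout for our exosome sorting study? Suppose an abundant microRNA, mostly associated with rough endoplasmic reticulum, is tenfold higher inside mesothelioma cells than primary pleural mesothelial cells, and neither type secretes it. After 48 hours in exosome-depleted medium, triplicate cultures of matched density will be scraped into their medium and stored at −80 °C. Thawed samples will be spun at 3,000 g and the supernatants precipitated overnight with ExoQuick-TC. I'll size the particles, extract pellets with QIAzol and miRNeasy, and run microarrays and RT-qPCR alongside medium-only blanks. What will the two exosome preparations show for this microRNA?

The obvious expectation is that a microRNA which neither cell type secretes should be near the medium-only blank in both exosome preparations, whatever its level inside the cells.

That depends on the cells being removed intact, and here they are scraped into the medium and frozen with it. Freezing and thawing without cryoprotectant will rupture much of the population, releasing endoplasmic reticulum fragments, ribosomes and Argonaute-bound microRNA. A 3,000 g spin removes nuclei and large debris but leaves much of this smaller material in suspension. ExoQuick-TC then precipitates vesicles and large complexes regardless of their origin. Because cells contain far more RNA than their exosomes accumulate in 48 hours, even modest breakage could dominate the pellet.

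Your checks would not expose this. Reticulum fragments reseal into vesicles that overlap exosomes in size, the blanks contain no cells to break, and the triplicates share the same handling. The microarray and RT-qPCR should agree because both measure the same contaminating RNA.

Expect the microRNA to be well above the blank in both preparations and substantially higher in the mesothelioma one. The difference should be roughly tenfold if cell numbers, breakage and recovery are similar. It will look like increased exosomal export, although it simply reflects the intracellular difference.

To measure secretion, pipette the medium off undisturbed, highly viable monolayers and clear it before freezing, at about 300 g, 2,000 g and then 10,000 g. Harvest the cells separately, and check the vesicles for CD63 or CD81 and for depletion of the reticulum marker calnexin. Collected that way, both preparations should be near background for this microRNA.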